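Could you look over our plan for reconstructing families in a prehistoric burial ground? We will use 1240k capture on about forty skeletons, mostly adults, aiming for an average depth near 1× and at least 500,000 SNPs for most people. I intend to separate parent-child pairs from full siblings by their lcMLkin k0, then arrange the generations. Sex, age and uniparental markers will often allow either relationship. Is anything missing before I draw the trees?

A child shares one chromosome copy with a parent along essentially all the autosomes, while full siblings share nothing over about a quarter. Look at that pattern directly, since at your depth lcMLkin occasionally puts a parent and child among the siblings, even with ample SNPs and the other pairs correctly placed. Genotype errors might be responsible, or perhaps slight contamination of one sample.

Impute each person with at least 500,000 SNPs separately in GLIMPSE, then run ancIBD on all pairs. Plot the count of segments over 12 cM against their total length. Expect roughly one long segment per chromosome for parent and child, and more pieces with a smaller total for siblings.

For doubtful pairs, plot mismatch rates in 1 Mb windows with BREADR, beside secure pairs of both types at similar coverage. A flat profile points to parent and child. Sparser samples get only this plot, which may not settle them.

Where both checks contradict k0, try their relationship first and test it against other relatives. Draw the links that fit, and enter the rest as first-degree relationships of unresolved type.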